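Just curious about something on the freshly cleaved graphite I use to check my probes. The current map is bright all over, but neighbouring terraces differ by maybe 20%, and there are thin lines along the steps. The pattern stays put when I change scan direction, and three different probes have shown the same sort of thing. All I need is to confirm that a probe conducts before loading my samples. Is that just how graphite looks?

Yes, that's normal for graphite, and your probes are conducting. Terraces often differ by that much because the top layers vary in stacking and in how well they couple to the crystal beneath. Steps show up as lines because the edges are electronically different and the tip's contact area changes as it crosses them. A pattern that stays put when you reverse the scan, with similar features from three probes, is what you'd expect from the surface itself.

For a routine check, park in the middle of a terrace at your usual force and sweep about ±50 mV. A smooth, roughly straight line through zero that repeats a few times is a pass. Keep the bias low or use a series resistor, since large currents can damage the coating. Jot down the resistance and repeat the check after your samples, so you'll know whether the tip lasted.

The signs of a bad probe are dropouts along the scan lines, a dead zone around zero bias, or needing ever more force to get current. If those appear, recleave before blaming the tip, as graphite picks up airborne contamination within hours. You're seeing none of that, so go ahead and load your samples.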